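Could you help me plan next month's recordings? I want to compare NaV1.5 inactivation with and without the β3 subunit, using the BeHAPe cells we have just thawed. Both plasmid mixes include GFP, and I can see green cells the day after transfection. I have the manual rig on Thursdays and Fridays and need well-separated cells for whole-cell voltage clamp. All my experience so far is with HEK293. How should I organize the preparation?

Most people would resuspend in fresh medium and triturate until the clumps disappear. In BeHAPe cells, both steps promote membrane blebs that can prevent gigaohm seals, and adding β3 will not cure this.

Start conditioned medium now. Grow the cells to confluence in IMDM with 10% serum, leave them another week, then filter the medium at 0.22 µm and refrigerate it.

For a Thursday session, reverse-transfect diploid cells on Tuesday evening. Lift them with Versene 24 hours later, and wash and resuspend them in conditioned medium. Pass them immediately through 10 µm nylon mesh, which does most of the separating, and pipette as little as possible. Plate sparsely in conditioned medium across several 35 mm plastic dishes.

Record 12–16 hours later, choosing smooth cells of similar brightness. Move only one dish into bath solution at a time, and finish within about 30 minutes.

This advice rests on one laboratory's qualitative observations, and some blebbing will remain. Use your first Thursday to find out how many recordings a day is realistic.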